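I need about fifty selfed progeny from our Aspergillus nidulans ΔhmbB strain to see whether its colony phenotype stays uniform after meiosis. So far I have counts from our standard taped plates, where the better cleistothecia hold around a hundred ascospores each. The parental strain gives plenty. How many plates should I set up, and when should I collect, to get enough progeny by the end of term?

Extra taped plates will help far less than deeper agar without tape. Use 40–45 mL of complete medium in each 9 cm dish, unsealed from the start, in darkness at 37 °C. This strain appears to fruit best under moderate oxygen restriction. Tape leaves its cleistothecia stunted and nearly empty, as does an unsealed plate of normal depth. The evidence is slim, so keep a plate of each for comparison.

Inoculate sparsely and pick the occasional full-sized bodies from the free colony margins. Collect from different plates at two and four weeks. Early bodies hold roughly a thousand spores, about one in a hundred viable. By four weeks, expect ten times as many spores but fewer than one in a thousand viable. Six-week bodies are fullest, but are unlikely to give any progeny.

Budget on only five to ten colonies per large cleistothecium, and aim for twenty or more bodies per harvest. Clean, crush and count them, then plate around 100,000 spores if available. Let the number of large bodies on your first plates determine how many more you pour.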